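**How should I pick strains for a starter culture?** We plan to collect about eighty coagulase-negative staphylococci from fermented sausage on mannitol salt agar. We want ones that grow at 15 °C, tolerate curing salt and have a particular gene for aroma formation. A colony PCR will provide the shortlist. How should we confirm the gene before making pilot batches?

**Best answer.** Your shortlist will come from a test that says yes to tiny amounts, applied to material taken from a mixture. Any follow-up with that same weakness will endorse its mistakes. Microscopists meet this when two antibodies both miss a protein that tissue extracts show is present, possibly because its shape hides it from both.

Your error would run the other way. Template from outside the strain can give a band, give it again on retesting, and sequence perfectly, so you could spend pilot batches on strains without the gene. Restreaking is no guarantee: in staphylococci, signals a thousand to millions of times below carrier level can outlast five single-colony passages. How often this affects your gene is unknown.

A reproducible band with the right Sanger sequence doesn't demonstrate carriage, so confirm by quantity. Extract DNA from an early, purified culture of each candidate. Run replicate qPCRs for your gene and single-copy *tuf* on equal inputs, including a verified carrier, a noncarrier and an extraction blank. Correct for amplification efficiency, and keep strains with about one or more copies per genome. Then genome-sequence the finalists, looking for the gene within recognisable flanks at chromosomal depth or above.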